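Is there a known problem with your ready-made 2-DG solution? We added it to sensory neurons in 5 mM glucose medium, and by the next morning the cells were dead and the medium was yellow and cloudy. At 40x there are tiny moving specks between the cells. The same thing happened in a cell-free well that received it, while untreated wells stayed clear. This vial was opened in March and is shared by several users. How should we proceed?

This is almost certainly bacterial contamination of that vial. Yellow, cloudy medium and moving specks are typical, and the cell-free well points to the solution or something used to add it. Repeated shared use since March is the likeliest source, although I can't confirm or exclude a lot problem from this alone.

Stop using the vial, seal and label it, and tell the other users so they can check their cultures and recent results. Disinfect and discard the affected plate, clean the hood, pipettes and incubator, and discard any medium that shared a tip with it. Don't rescue the solution by filtering, because endotoxin passes through and can affect sensory neurons.

If you want confirmation, incubate fresh antibiotic-free medium alone, with the old solution and with an unopened vial for 48 to 72 hours, away from your cultures. Growth with only the old solution identifies that vial, while growth everywhere implicates the medium or handling. If the unopened vial also grows bacteria and the medium stays clear, send technical support the lot number and photographs.

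Restart with a new vial or 0.22 µm filtered stock from powder, stored in single-use aliquots at -20°C. This run tells you nothing about 2-DG toxicity, so include a small dose range, such as 0.5 to 5 mM, in the repeat.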